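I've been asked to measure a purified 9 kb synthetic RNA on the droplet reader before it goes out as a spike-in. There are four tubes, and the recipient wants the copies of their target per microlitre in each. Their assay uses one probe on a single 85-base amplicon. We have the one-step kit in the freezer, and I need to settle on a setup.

A long RNA in droplets makes me think about linkage. When several regions must appear together to count as one whole molecule, the workflow can separate or miss them, and intact RNA gets scored as fragments. Labs differ in how much of this they see, so for that sort of job I'd first check a standard of known integrity.

But this request involves one short amplicon. Nothing has to stay attached to a distant region, and there is no second PCR to compete with. A cDNA covering those 85 bases counts whether or not it extends along the rest of the RNA.

The ordinary kit protocol is therefore right. I'll dilute each tube into the reader's working range and run replicates, with a water blank and a control lacking reverse transcriptase. Copies per droplet are −ln(fraction of negative droplets). I'll divide by droplet volume, multiply back through the dilutions, and send the recipient the target concentration for each tube.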